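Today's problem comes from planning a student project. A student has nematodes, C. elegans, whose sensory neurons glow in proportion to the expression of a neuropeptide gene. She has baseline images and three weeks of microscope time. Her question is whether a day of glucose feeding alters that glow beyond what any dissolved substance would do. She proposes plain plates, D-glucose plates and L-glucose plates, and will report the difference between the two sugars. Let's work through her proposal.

Being unmetabolized does not make a sugar inert. L-glucose can shift a neuronal reporter much as ordinary glucose does, so her subtraction could give zero even when glucose matters greatly. That comparison asks about metabolism. To ask about osmolarity, she needs sorbitol from day one.

Have her spread 400 µL of water, or of 1 M sorbitol, L-glucose or D-glucose, on each 10 mL plate, giving roughly 40 mM solute. She dries the plates for a day, seeds them, and exposes L4 larvae for 24 hours.

Now picture the four means as a staircase, assuming that effects add. The step from water to sorbitol is osmotic. The step from sorbitol to L-glucose is the shared glucose action that she would have mislabeled. The last step, to D-glucose, is stereospecific. She needs confidence intervals on each step and a direct test of each glucose against sorbitol, then a full repeat on killed bacteria to exclude bacterial metabolism.

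Will that middle step be large? The evidence is slim, and some phenotypes ignore L-glucose, so she has to measure it.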